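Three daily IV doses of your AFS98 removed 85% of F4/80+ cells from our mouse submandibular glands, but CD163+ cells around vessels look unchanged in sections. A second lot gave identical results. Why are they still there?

My best bet is that these are the gland's CD206+ CD163+ macrophages, which lie near vessels and nerves and can outlast a short IV course of AFS98. Sparing varies between labs for unknown reasons, and other regimens can deplete them markedly, so confirm it with counts. Removing 85% of F4/80+ cells shows that the antibody is active, and two matching lots make a product fault very unlikely. Most adult submandibular macrophages are readily depleted CD11c+ MHCII+ cells associated with the epithelium, so the smaller CD163+ population could fit within your remaining 15%. Poor access is unlikely for cells beside vessels after IV dosing.

There are three explanations worth separating, likeliest first.

- They need longer or stronger blockade, or depend less on CSF1R once established, although both subsets need it to develop. AFS98 works mainly by withdrawing a survival signal, and subsets can decline at different rates. Compare your current schedule with two to three weeks at about 400 µg IP three times weekly, using three or four mice per group and matched isotype controls. Count each subset per gland, since a spared one rises in percentage without expanding.
- They have declined, but sections hide it. A partial loss is hard to see by eye, especially in fields chosen for positive cells. Count nucleated CD163+ cells per vessel length, blinded, across whole sections. If the 85% came from flow, remember that digestion can under-recover perivascular cells.
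- Some signal isn't CD163. AFS98 is a rat IgG2a, so an anti-rat secondary can detect injected antibody on or inside these cells. Run a no-primary control on treated tissue, which also reveals autofluorescence, and switch to a directly conjugated or rabbit primary if it is positive.

Start with your existing tissue, since the control stain and recount need no new mice. Co-staining for CD163, Iba1 or CD68, and CD31 will confirm that these are perivascular macrophages. Avoid judging them by CD115 staining, because bound AFS98 can interfere.

If they survive the longer course, try PLX5622 chow at 1,200 ppm, which inhibits the same receptor by a different mechanism. Clodronate liposomes are independent of CSF1R, but reach this gland poorly after IV injection. If counts confirm that the cells persist, describe your result as depletion that spares CD163+ perivascular macrophages on this regimen. They could still contribute to your phenotype, and blockade may alter their gene expression even if their numbers hold.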